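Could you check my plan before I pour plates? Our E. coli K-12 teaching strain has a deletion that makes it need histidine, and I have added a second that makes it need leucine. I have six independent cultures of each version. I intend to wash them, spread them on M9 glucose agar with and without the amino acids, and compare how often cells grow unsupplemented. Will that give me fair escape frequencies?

Yes, go ahead. Ordinary agar can undercount escape when a strain needs a wall precursor, such as D-alanine or diaminopimelate, probably because fragile escapees burst. Those strains need osmoprotective plates too. Histidine and leucine starvation stalls protein synthesis and leaves the wall intact, so your M9 plates are appropriate.

Count until numbers stop rising, confirm colonies on unsupplemented M9, and divide by viable cells plated. Compare the strains with confidence intervals. If nothing grows, report three divided by cells plated as the 95% upper bound.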